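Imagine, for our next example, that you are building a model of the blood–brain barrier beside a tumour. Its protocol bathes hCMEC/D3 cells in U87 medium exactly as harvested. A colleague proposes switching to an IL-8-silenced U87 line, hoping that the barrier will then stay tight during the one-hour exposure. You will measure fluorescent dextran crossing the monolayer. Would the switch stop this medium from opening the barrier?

Test the medium undiluted, just as the model will use it. Collect from equal numbers of silenced and non-silencing control cells, confirm the IL-8 depletion by ELISA, and put the two media on starved monolayers alongside serum-free medium. Add 40 kDa FITC-dextran at 1 mg/mL, and read its passage after an hour.

Now, some of you will want to dilute, and you would be right if we were asking whether IL-8 plays any part. Strong tumour medium may cover up a successful knockdown, which is why you compare both media at 1:20 as well before dismissing a factor.

But look at what these cells will be sitting in. The protocol calls for medium as harvested. If that still opens the barrier after silencing, your colleague's proposal fails, whatever the mechanism, and an improvement at one twentieth of the strength would not save it.

So read your three groups directly. If knockdown medium leaves permeability at the serum-free level, make the switch. If it still causes a leak, tell your colleague that this knockdown is not enough for the model.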